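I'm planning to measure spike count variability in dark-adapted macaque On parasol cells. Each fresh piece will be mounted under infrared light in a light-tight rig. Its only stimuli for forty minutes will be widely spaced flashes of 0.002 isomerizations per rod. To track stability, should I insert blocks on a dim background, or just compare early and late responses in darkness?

Stray light is the usual worry, but your mounting procedure and enclosure cover that. The subtler question is whether repeated tests have matching histories, since tissue can carry an earlier state into a later measurement. In parasol cells, backgrounds appear to weaken the suppression of small responses in subsequent darkness. Dark gain can then read high and hide rundown, which is why adaptation experiments use a dim reference.

That problem needs an intervening exposure, and you have none. Your tissue sees only the same sparse, tiny flashes, with no backgrounds from earlier cells either. Adding a background would introduce the very history you now lack.

Compare the dark responses. Keep the flash fixed, subtract preflash firing, and judge differences between early and late blocks against their trial-to-trial uncertainty.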